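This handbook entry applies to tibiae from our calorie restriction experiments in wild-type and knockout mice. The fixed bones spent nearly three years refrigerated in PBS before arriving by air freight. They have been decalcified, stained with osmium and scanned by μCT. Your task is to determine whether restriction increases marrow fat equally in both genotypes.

A tibia that has leaked marrow proximally can still stain normally distally. Storage and flight are suspected causes, though unproven.

1. Inspect blinded cross-sections for split cortex with marrow loss before contouring, because interpolation hides breaches.
2. Compare ruptured and intact bones regionally within sex, diet and genotype, to check that distal fat is spared.
3. Use only intact bones for proximal and total results, because leakage can conceal real effects even after normalisation.
4. Report those values as lower bounds for groups lacking intact bones, because no correction factor is established.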